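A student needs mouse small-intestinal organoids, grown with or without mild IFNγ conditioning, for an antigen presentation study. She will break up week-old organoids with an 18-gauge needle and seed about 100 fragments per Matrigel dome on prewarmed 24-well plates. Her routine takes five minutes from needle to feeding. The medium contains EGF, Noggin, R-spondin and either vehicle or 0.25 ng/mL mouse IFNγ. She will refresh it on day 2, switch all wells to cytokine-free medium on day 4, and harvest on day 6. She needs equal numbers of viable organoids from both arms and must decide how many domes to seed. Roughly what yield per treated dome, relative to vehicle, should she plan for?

Our two arms share a fragment suspension, matrix and feeding schedule, so variation in needle shearing should mostly add scatter. Five minutes leaves little time for Matrigel to set, but small domes on warm plates gel quickly, and any losses from her established routine should affect both arms. The timing matters more because it tells us the cytokine meets freshly torn fragments, with no recovery period.

The dose sounds gentle, at around 8 pM of dimer, but a concentration sufficient to induce antigen presentation machinery is biologically active, and we are renewing it over four days. Sustained IFNγ signalling can deplete Paneth cells and injure stem cells. An established organoid has several crypts in reserve, whereas a fragment may have only one, and must reseal and grow from it. We therefore cannot assume that conditioning which is mild for intact organoids will be mild here.

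Would the medium cushion that injury? It supplies EGF, Noggin and R-spondin, but no Wnt. R-spondin only amplifies the Wnt the epithelium makes, chiefly in those same Paneth cells. Vehicle fragments keep their source, while treated fragments risk losing it just when they need it. The low dose should spare some, so complete collapse is not our central expectation.

Nor can we count on the washout to restore numbers. Two cytokine-free days allow survivors to grow, but do not replace fragments that have died, and she is counting viable organoids.

We should plan on roughly half the vehicle yield per treated dome, and seed two treated domes for every vehicle dome. Reduced establishment is a credible risk, but we are only moderately confident of a substantial loss at this dose, and one half is a planning estimate that could miss in either direction.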